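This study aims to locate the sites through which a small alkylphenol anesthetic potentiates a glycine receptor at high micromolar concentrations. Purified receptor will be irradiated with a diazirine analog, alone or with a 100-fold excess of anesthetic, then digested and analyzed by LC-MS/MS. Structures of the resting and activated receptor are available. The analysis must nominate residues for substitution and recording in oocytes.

Competition will inform priority without excluding sites, because a real site can stay labeled if the analog binds more tightly or shares the cavity with the anesthetic.

1. We will catalog confident adducts, call uncovered regions untested, and calculate efficiency as labeled area divided by labeled plus unlabeled area.
2. We will titrate the analog at 3, 10, 30 and 100 μM, favoring an early plateau over a large signal.
3. Competition will be replicated at 3 μM and, where it fails, at the lowest measurable concentration.
4. Protected sites labeled at low concentrations will rank first. Their reproducible, unprotected counterparts will rank second, be reported as unresolved, and advance with structural, simulation or functional support. Nonsaturating sites will rank last, and sites in dispensable domains will be demoted.
5. We will dock both ligands in the activated state, allowing 5–11 Å between adduct and pocket, then mutate lining residues and measure glycine responses and potentiation.

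How often competition misses sites is unknown, so we will verify that the ranking retains any established site.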